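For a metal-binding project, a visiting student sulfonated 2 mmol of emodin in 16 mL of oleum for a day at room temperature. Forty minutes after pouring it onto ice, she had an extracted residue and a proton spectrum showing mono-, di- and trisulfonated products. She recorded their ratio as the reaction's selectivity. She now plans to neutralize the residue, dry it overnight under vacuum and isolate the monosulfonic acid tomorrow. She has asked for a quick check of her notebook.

The telling detail is that the spectrum was taken only forty minutes after the quench. At that stage, crude sulfonated emodin still carries groups that it will readily lose. Given about three hours in acetonitrile/hexane at ambient temperature, it settles to essentially one monosulfonic acid, with neither trisulfonated material nor any disulfonated isomer remaining. Her ratio should be labeled as an early time point.

She should postpone neutralizing and vacuum drying, which could preserve the unwanted mixture. Acid-catalyzed hydrolysis is the likely cause of the change, though this has not been tested directly.

Instead, she should stir the complete residue in acetonitrile/hexane with an internal standard and record a new baseline. At one and three hours, she should analyze the upper layer, lower layer and any solid, so that movement between phases is not read as reaction. Product should grow against the standard without free emodin accumulating. When the more heavily sulfonated species are undetectable, she can purify on silica with 10:1 ethyl acetate/ethanol and determine the substitution position by two-dimensional NMR.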